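In freeze-thawed human HEK293 cells and honeybee mitochondria, adding decylubiquinone changes how strongly the fungicide bixafen inhibits succinate dehydrogenase (SDH) assays. The usual assay adds this quinone as an electron acceptor, so apparent potency partly reflects the recipe. At respiratory complex III in HEK293 preparations, with bixafen near its half-inhibitory concentration (IC50), quadrupling the added quinol (reduced quinone) cuts inhibition by about a third.

Competition at the quinone-binding site is the likely explanation, although added quinone could instead trap the inhibitor or change the rate-limiting step. Which reading better reflects potency in living cells isn't established.

The effect isn't established for other quinone-site inhibitors, quinones, species or fresh preparations either, so check those cases. Use an assay that still runs without added quinone. Near the IC50, run replicate inhibitor and solvent-only reactions with and without 80 µM decylubiquinone. Subtract blanks containing the SDH blocker malonate. If percent inhibition is unchanged, adding quinone to that assay is acceptable. If it shifts, omit quinone or report potency at stated quinone concentrations.

A workable assay without added quinone is succinate:cytochrome c reductase, which runs through SDH, the membrane's own quinone and complex III. Inhibitors aimed at other enzymes, such as complex I, need their own readout.

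1. As a starting mixture, try 10–25 mM phosphate at pH 7.4–7.8, 0.1 mM EDTA, 10 mM succinate, 0.3–1 mM cyanide and 3 µM rotenone.

2. Use similar uninhibited SDH activity across samples. Titrate inhibitor up to 500 µM as solubility permits, keeping the solvent DMSO equal and below 25 µl/ml.

3. Add 40–50 µM oxidized cytochrome c and follow absorbance at 550 nm. Subtract the rate with 10–20 mM malonate and fit the IC50, which describes the whole pathway under these conditions.

4. To bypass SDH, repeat with 20 mM glycerol-3-phosphate replacing succinate. In the blank, replace malonate with the complex III blocker antimycin. This route detects inhibition of complex III or glycerol-3-phosphate dehydrogenase. If it is unaffected, attribute the succinate result to SDH.

5. If it is inhibited, assay complex III directly as decylubiquinol:cytochrome c reductase at a fixed, stated quinol concentration. These two control IC50s can differ about fivefold either way. If both far exceed the succinate value, SDH is the main target. If either approaches it, as with bixafen in honeybees, report that complex III may contribute.

Adding quinone is right when measuring SDH activity without inhibitors, varying quinone to determine an inhibition constant or mechanism, or assaying purified SDH that lacks it. For comparing SDH inhibitors in native membranes, run the check first, and omit quinone or state its concentration wherever inhibition shifts.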